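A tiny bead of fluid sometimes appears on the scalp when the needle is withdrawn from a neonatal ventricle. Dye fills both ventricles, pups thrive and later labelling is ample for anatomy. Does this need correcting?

No, a tiny occasional bead is normal. A little CSF or injectate escapes along the track, and bilateral filling, healthy pups and ample labelling show that enough is staying in.

If you want less of it, inject slowly, leave the needle in for 10 to 20 seconds and withdraw gently. Blot the bead without pressing on the skull, and treat the swab as contaminated if you are using virus.

It would only deserve attention if much of the dye came back out, labelling became patchy, or you needed an exact dose. In that case, try a finer needle or pulled glass pipette and keep to 1 to 2 µL per side in mice. Otherwise, carry on as you are.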